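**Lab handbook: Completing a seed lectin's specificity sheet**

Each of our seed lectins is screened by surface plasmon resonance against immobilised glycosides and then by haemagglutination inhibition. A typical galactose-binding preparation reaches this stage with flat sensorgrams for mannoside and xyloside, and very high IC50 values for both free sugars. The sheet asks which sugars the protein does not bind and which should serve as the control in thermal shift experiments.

Leave both fields blank until binding has been measured in solution. The chip misses pockets that enclose the anomeric hydroxyl, because the linker occupies that position. Inhibition misses sites that do not hold red cells. A sugar failing both screens could still bind elsewhere as tightly as galactose. The frequency of such sites is unknown, so check each lectin.

1. **Run isothermal titration calorimetry on galactose and several candidates.** Detecting heat requires neither linker nor reporter, and galactose confirms that the protein is active.
2. **Begin with about 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar.** Match buffers and subtract a sugar-into-buffer run, since dilution also produces heat. Adjust concentrations to finish severalfold above the dissociation constant, Kd.
3. **Calculate c = n[protein]/Kd.** Below about 1, the curve poorly defines the stoichiometry n. Fix n at several plausible values and confirm that Kd hardly moves.
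4. **Divide each sugar's IC50 and Kd by the galactose values.** Ratios within a few fold fit shared sites. A much larger IC50 ratio suggests separate ones.
5. **Follow up mismatches.** Solve the complex's structure, or retitrate with saturating galactose in both cell and syringe. Independent binding should survive.
6. **Select the control for low occupancy, [sugar]/(Kd + [sugar]), at its highest working concentration.** Even a Kd of 40 mM means 20% occupancy at 10 mM. Repeat flat runs at a second temperature, because binding can be nearly heatless.

If the calorimeter is unavailable, compare thermal shift concentration series of several dissimilar sugars with buffer alone before subtracting anything. Subtracting a control that binds would probably understate specific stabilisation. Enter "immobilised glycoside not bound, weak competitor, free-sugar affinity undetermined".

Statements confined to the tested glycosides or the red-cell sites need no titrations. A positive titration does not identify a natural ligand.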